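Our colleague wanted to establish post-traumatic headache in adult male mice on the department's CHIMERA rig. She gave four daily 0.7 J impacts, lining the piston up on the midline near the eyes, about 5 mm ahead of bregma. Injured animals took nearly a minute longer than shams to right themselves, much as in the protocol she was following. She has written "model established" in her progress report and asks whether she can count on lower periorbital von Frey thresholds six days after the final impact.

She should expect thresholds close to sham. This schedule produces periorbital allodynia when impacts land over bregma, but hits about 5 mm forward can leave thresholds almost unchanged. Righting is similarly delayed at both sites because it reflects loss of consciousness, which can occur without measurable trigeminal sensitization. Matching energy, impact count and righting therefore does not establish her model. She should center the piston over bregma, fix the head position by external landmarks, and confirm contact with ink. The evidence is limited, so she should pilot both sites alongside shams.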